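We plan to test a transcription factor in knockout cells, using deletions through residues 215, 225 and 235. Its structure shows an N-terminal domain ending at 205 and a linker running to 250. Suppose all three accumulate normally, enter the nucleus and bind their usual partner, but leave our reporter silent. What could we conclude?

Degradation is the usual worry, but normal accumulation answers it.

A run of dead truncations can mislead, because removing part of something may do more harm than removing it all. In infected mice, for instance, losing either of two T-cell subsets can be deadlier than losing both. In proteins, a leftover piece of a fold may disable the rest, so that function returns with a longer cut.

That requires a leftover piece, and your cuts all fall beyond residue 205. You are already testing the remainder alone, at several endpoints, and partner binding suggests that it folds. Take the ordinary reading: the result would support a requirement for this domain in reporter activation in these cells. Run the panel as designed.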